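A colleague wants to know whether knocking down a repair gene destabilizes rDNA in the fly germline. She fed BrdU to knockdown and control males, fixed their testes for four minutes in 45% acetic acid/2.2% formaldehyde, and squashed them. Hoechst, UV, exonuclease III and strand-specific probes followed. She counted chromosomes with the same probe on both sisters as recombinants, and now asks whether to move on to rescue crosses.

The crosses should wait, because these counts may partly reflect fixation. Four minutes in 45% acetic acid can allow hybridization independent of BrdU, probably through breaks that open either strand to digestion. A probe could then mark both sisters without any recombination. She should repeat both genotypes, fixing for 4–5 minutes in 13% acetic acid/4% formaldehyde, and process BrdU-free testes alongside. Those must be essentially blank, or the acid needs lowering further. The artifact's size is unknown, so she should base the rescue decision on the new slides.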